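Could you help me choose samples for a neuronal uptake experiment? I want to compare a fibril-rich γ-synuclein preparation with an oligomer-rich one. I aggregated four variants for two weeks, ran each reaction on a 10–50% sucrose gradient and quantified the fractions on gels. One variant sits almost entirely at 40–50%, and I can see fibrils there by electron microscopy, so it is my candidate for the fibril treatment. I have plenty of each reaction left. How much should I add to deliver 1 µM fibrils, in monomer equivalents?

A bottom band forms from everything that sediments that far during the run, which can include dense oligomers as well as fibrils. Microscopy confirms that fibrils are present but cannot give their share of the mass. Your fibril treatment could therefore also be an oligomer treatment. Dense oligomers resist a short spin in plain buffer, so use that to measure fibrils before setting the dose.

1. Resuspend each reaction without sonicating. Keep some unspun for total protein and a comparison gradient.
2. Centrifuge a known volume in reaction buffer, with no sucrose, at 100,000g for 30 minutes. This is the essential separation.
3. Remove the supernatant and measure it by HPLC or densitometry. Its concentration divided by the unspun concentration is s.
4. Load it immediately onto a 10–50% sucrose step gradient and run at 113,000g for 4 hours. Include parallel gradients of unspun reaction, fresh monomer and preformed fibrils.
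5. Quantify all fractions, including the bottom, by SDS-PAGE, correcting for volume. Let m be the share of recovered supernatant protein in the monomer control's zone, usually 10% sucrose or less. Anything deeper counts as oligomer.
6. Calculate the shares: fibril is 1 − s, monomer is s × m, and oligomer is s × (1 − m). They always total one, so separately compare protein recovered with protein loaded.
7. Inspect the bottom fractions, with and without pelleting, by negative stain. If short fibrils survive pelleting, extend that spin and confirm that it clears the fibril control. Inspect the pellet too, and call it pelletable material unless it is clearly fibrillar.

For 1 µM fibrils, you need 1/(1 − s) µM total protein. If that carries substantial oligomer along, choose another variant or use the resuspended, requantified pellet.

Small or unstable oligomers may score as monomer. Evidence for hidden dense oligomers rests mainly on one variant, so measure all four and apply no fixed correction.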